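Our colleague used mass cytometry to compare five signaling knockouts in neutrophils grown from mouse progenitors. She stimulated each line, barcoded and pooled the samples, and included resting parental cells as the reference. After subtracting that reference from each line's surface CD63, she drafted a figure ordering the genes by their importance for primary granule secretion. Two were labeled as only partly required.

The label "partly required" needs support from secreted cargo. A metal-tagged antibody detects CD63 whichever vesicle brought it to the surface, and a line that releases no myeloperoxidase (MPO) above baseline may keep around half its CD63 signal. In another knockout the two may agree, so even the order of the genes is uncertain. How often they diverge is not well established.

The parental reference is a further weakness. Deleting a kinase or adaptor can reduce resting CD63, making a responsive line appear defective.

She should split every line into resting and stimulated samples of equal cell number, then save the supernatants before barcoding. After checking viability, she should measure MPO by ELISA and compute, separately for each readout:

Percent inhibition = 100 × [1 − (knockout stimulated − knockout resting)/(parental stimulated − parental resting)].

The revised figure should order genes by MPO over three or more independent experiments. Beside that belong resting CD63 and each line's fold rise. Where resting levels differ, staining permeabilized cells will show whether total CD63 has fallen.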